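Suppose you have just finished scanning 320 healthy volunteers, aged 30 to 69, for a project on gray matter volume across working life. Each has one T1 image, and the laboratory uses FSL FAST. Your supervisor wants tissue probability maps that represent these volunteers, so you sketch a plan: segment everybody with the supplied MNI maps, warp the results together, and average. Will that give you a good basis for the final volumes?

The average will look beautiful, but MNI priors push everyone's segmentation the same way, apparently toward too much white matter and too little gray. Averaging preserves shared error, and using those priors only for initialization does not prevent it.

So first segment every brain without priors. Within each decade, build a template, warp the partial volume maps onto it, and average each tissue. Register these age-matched priors to each volunteer and segment again with `-A` and `-a`. Remember to add `-P`, because age matching may gain you little unless the priors also guide the final classification.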